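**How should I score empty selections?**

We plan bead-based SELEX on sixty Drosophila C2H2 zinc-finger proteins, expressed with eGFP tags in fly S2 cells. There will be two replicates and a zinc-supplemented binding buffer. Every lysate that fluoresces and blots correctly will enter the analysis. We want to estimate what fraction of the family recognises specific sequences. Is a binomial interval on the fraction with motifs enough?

**Best answer**

Before the interval, look at the denominator. You admit a sample as competent because it is visibly there. Such checks overcount competence, since structure can survive where function doesn't. Parasitologists meet this with drug-arrested Leishmania, which can keep their membranes and fluorescent protein although their cultures seldom grow again.

Your glowing lysates may likewise include proteins that bind DNA in the fly but won't perform as prepared. Each would be scored as a nonbinder, pushing your estimate down, and replicating the same preparation method wouldn't expose that bias.

For human zinc-finger arrays, native-host lysate yields a motif about one time in six, whereas wheat germ extract does so more than half the time. Fluorescence and blots barely distinguish the successes from the failures. The reason isn't known, so I can only suspect the same in flies. Run a matched subset, including established binders, from S2 lysate and wheat germ in one batch. If wheat germ gives more reproducible motifs, use it for all sixty and retry failures in lysate. Report the resulting fraction as a lower bound, with empty selections marked unresolved.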